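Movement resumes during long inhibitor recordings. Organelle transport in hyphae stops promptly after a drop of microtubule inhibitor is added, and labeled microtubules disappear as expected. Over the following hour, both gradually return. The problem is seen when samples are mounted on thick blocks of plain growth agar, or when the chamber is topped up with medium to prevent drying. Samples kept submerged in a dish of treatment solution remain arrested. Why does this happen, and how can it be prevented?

The inhibitor is almost certainly being diluted. A drop initially exposes the surface hyphae to nearly the full dose, but the drug then diffuses into the much larger volume of plain agar. For example, 10 µL spread through a 200 µL block ends up at about a twentieth of its starting concentration. Topping up with plain medium dilutes it further. Because inhibitors such as nocodazole and benomyl bind reversibly, microtubules regrow and transport resumes. The lasting arrest in submerged samples argues against drug breakdown or adaptation by the fungus.

To prevent it, have everything touching the sample contain the final drug concentration. Make pads by adding inhibitor to molten agar cooled to about 50 to 55 °C, and keep them thin, around 1 to 2 mm. If the hyphae must stay on their growth agar, trim the block and soak it in at least twenty volumes of treatment solution for 30 to 60 minutes, changing the solution once. Mount and top up with that same solution, and prepare controls identically with matching solvent.

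When you need to film the moment of addition, use a thin sample in a glass-bottomed dish and add a large excess of treatment solution, or perfuse it continuously. Avoid compensating with a stronger drop, which gives an initial overdose followed by a drifting concentration. Limit evaporation with a lid and damp tissue, leaving some air space, since a tightly sealed sample can become hypoxic and stop transport for a different reason.

To confirm the fix, follow plain and drug-containing mounts side by side for the full recording time. Only the plain ones should recover. If both do, make fresh stock and replace any PDMS or silicone parts, which can absorb hydrophobic drugs. A deliberate washout at the end should restore movement, showing that the arrested hyphae are still alive. In existing recordings, treat the later frames as partial washout and analyze only the period when microtubules were visibly absent.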